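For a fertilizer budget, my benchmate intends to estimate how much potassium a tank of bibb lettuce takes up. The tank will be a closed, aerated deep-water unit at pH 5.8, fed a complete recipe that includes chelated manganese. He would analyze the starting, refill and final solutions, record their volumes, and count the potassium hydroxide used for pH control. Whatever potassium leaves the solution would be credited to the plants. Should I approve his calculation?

Approve it as proposed. Potassium uptake is the starting amount plus all additions minus the amount remaining, with each amount calculated as concentration times volume.

That subtraction misleads when the element is manganese. In closed, aerated deep-water lettuce, roughly half the manganese supply shows up in neither tissue nor solution, making depletion about double the plants' measured content. His budget concerns potassium, however, which does balance in this system, and he has remembered the contribution from pH control. He can put the result straight into the budget.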